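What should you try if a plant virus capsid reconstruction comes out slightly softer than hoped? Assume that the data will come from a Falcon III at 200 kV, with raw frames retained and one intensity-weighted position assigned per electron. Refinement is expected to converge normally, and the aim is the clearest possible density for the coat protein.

Another round of refinement is the usual first move, but it cannot restore information lost in counting. At 200 kV, this detector's events of five or more pixels lose fine detail when reduced to centroids.

Regroup connected pixels in the sparse, gain-corrected, thresholded frames. Give each pixel of a large event 1/N of a count, where N is the event's size, and retain centroids for smaller events. For a large capsid, expect about 0.1 Å or less, with little extra from reprocessing. Rebuild the map from these counts, beginning with motion correction.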